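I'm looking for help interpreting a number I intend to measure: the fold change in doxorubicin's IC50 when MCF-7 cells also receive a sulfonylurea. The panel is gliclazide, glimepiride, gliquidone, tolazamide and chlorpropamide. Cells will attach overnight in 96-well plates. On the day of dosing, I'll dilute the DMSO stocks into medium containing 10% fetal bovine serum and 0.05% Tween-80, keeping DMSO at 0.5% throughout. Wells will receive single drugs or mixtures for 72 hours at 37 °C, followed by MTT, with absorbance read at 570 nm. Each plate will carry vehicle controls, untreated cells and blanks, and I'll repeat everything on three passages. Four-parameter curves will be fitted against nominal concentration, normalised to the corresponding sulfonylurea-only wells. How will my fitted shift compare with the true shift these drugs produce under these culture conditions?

Your ratio would be distorted if something changed the doxorubicin dose or the readout differently in the combination wells, so chemical loss over 72 hours is worth considering. Sulfonylureas hydrolyse most readily in acid, and at culture pH they are largely anionic and much more stable. Doxorubicin has an amine that could in principle attack a sulfonylurea or its breakdown products, but at micromolar concentrations in water, with amino acids and serum proteins supplying a vast excess of competing amines, adduct formation should be negligible. Doxorubicin does decay somewhat in medium, but it does so in both arms, which largely cancels in the ratio.

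Serum and Tween-80 also deserve a thought. Albumin and micelles will bind the sulfonylureas, particularly glimepiride and gliquidone, so free concentrations may be well below nominal. Tween-80 can also affect membrane permeability and drug efflux. However, both are present in both arms and are part of the conditions you are asking about. They could change the size of the real interaction without making you mismeasure it, and your vehicle and untreated wells will show whether the vehicle itself harms the cells.

Finally, sulfonylureas could alter MTT reduction per cell. Normalising to the matching sulfonylurea-only wells removes a proportional effect of that kind, along with their independent growth inhibition. Only a metabolic effect that varied with doxorubicin dose would remain, and there is no particular reason to expect a large one.

Your fitted shift should therefore match the true shift under these conditions within ordinary experimental error, provided the curves span both plateaus and the sulfonylurea alone leaves a healthy signal. A ratio of IC50 alone to IC50 in combination above one indicates sensitisation. Report it for the stated nominal sulfonylurea concentration in 10% serum, 0.05% Tween-80 and 0.5% DMSO, since it may differ in another medium.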